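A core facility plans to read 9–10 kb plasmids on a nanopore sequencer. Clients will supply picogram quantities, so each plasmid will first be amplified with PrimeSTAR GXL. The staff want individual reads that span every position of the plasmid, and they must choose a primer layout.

**1. Why not use outward primers?**

Every read would lack any interval between them and show oligo sequence at their sites.

**2. What does an inward pair spanning about 130 bp give?**

It gives the short fragment and also the whole plasmid plus that overlap, with no gap. Whether variants under the primers are retained is unestablished, so important calls there need independent confirmation.

**3. What should be loaded?**

Staff should compare both layouts on template dilutions. If the inward pair yields the long band, they should purify it and prepare the library from it.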